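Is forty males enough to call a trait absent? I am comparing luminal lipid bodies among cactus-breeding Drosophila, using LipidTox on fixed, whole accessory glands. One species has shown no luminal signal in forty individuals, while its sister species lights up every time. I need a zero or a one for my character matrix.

Dye reaches a lumen only by crossing the gland wall, which can block it in one species but not its sister. Forty males may simply share that barrier, so enter a question mark.

Puncture more glands and restain, treating the sister species likewise. Check that secretion remains, and image beside the opening. Lipid-stained bodies earn a one. A zero requires exposed contents that stay negative with LipidTox and a chemically different dye, such as LysoTracker Deep Red, plus no similar bodies under differential interference contrast. Otherwise, keep the question mark.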